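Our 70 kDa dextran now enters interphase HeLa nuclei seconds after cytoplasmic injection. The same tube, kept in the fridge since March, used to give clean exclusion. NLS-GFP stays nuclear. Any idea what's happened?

The dextran stock has most likely deteriorated, releasing free dye or small labeled fragments that cross nuclear pores in seconds. Hydrolysis or microbial growth can do this over months in the fridge. Damaged envelopes are much less likely, since NLS-GFP stays nuclear.

I'd replace the tube, and you can confirm the cause in an afternoon:

1. Spin a diluted sample through a 30 kDa centrifugal filter. Substantial fluorescence in the filtrate points to free dye or small fragments.
2. Inject freshly dissolved dextran and the old stock into separate cells on the same dish, using new needles and identical settings. If only the fresh one is excluded, the stock is at fault.
3. If both enter, lower the pressure and inject farther from the nucleus, since reimport of NLS-GFP can hide a brief rupture.

If you need to inject before a replacement arrives, wash the old stock on the filter until the filtrate is no longer fluorescent, then retest exclusion. Larger fragments may remain, and a cloudy tube should just be discarded.

Make the new stock at about 10 mg/mL in injection buffer, pass it through a 0.2 µm filter, and freeze single-use aliquots at −20 °C in the dark. Also check recent experiments that used the old tube, because the leak may have developed gradually.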